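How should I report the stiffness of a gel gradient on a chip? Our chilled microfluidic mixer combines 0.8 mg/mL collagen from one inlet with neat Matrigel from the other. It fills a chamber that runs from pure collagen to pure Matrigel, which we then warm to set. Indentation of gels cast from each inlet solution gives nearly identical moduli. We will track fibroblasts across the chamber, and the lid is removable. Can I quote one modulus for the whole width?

You need a stiffness map, because your chamber probably contains a soft band. The mixer blends by volume, so both networks are diluted everywhere between the edges. At the midpoint you have 0.4 mg/mL collagen, which alone would retain only about a quarter to an eighth of its stiffness. Half-strength Matrigel is unlikely to make that up and may also disrupt fibril connections.

Expect stiffness to hold to around 25% Matrigel, drop below both edges at 50–75%, and recover towards pure Matrigel. Evidence for those positions is limited, so locate the band yourself.

Add a fluorescent tracer to one inlet and image immediately after filling to convert position into Matrigel fraction. After gelation, indent across at least three chips, using one Matrigel lot and identical probe settings. Image the fibrils at the same positions by confocal reflection, remembering that pure Matrigel shows none.

Report modulus against position. If cells turn or slow in a soft band, ligands, stiffness or connectivity could each be responsible.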